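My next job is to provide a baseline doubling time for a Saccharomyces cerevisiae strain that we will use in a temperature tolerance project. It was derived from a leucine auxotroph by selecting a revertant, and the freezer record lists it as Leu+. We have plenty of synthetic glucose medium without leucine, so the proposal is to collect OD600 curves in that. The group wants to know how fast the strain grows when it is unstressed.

Leu+ tells me that the revertant can form colonies without leucine. It does not tell me that it makes leucine fast enough for unrestricted growth, so the proposed baseline could be too slow.

The precedent I know is Pichia X-33, which came from a histidine auxotroph and passes as wild type, yet grows more slowly when synthetic complete medium lacks histidine. Whether our revertant does anything similar is an open question, so I need to measure it.

I will grow replicates of the revertant and its prototrophic ancestor, each with and without leucine. Frequent readings will let me distinguish lag from exponential rate, which I will take from the slope of ln(OD) against time.

If leucine helps only the revertant, the limitation belongs to that strain, and I will see whether more helps further. An equal gain in both would suggest a general nutritional benefit. If neither responds, the medium on our shelf will do.

The baseline will be measured with leucine unless that comparison shows no benefit, and I will record the strain and supplement beside it.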